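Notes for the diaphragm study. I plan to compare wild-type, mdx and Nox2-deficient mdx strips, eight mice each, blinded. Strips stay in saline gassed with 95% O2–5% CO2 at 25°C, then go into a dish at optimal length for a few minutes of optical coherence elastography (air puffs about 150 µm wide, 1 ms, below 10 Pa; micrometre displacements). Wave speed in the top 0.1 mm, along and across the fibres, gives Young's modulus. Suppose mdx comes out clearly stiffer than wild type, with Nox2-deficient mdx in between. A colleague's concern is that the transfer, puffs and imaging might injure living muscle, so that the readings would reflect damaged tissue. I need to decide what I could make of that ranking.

In this method, an air puff launches a small elastic wave, and low-power near-infrared light tracks it across the surface. Nothing solid touches the measured region. Stiffer tissue carries the wave faster, with modulus scaling roughly as speed squared.

Mechanical injury requires substantial stress or strain. Diaphragm generates roughly 200 kPa in a tetanus, about 20,000 times the puff pressure. A micrometre of displacement spread over 150 µm or more gives a local strain of around 1% or less, lasting milliseconds in relaxed fibres. Ordinary breathing involves larger length changes. Although mdx fibres are fragile, their particular weakness is being stretched while contracting, which does not happen here. Tissue absorbs the imaging light weakly, so heating is negligible at normal powers.

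The transfer is routine handling for isolated muscle. Mouse diaphragm is only a few tenths of a millimetre thick, its oxygen demand is reduced at 25°C, and it comes straight from oxygenated saline. To produce a false ranking, a few minutes in the dish would have to cause contracture or rigor, graded by genotype. That is too brief to exhaust ATP in cool, resting muscle, and blinding keeps the handling alike across groups. Injury from the procedure is therefore not a credible explanation.

I can take the ranking as a real difference in the passive stiffness of the sampled surface layer of living diaphragm at optimal length. The stiffer mdx tissue fits the fibrosis of dystrophic diaphragm. Provided the Nox2-deficient group differs statistically from mdx, with the mouse as the unit, its intermediate value indicates that Nox2 contributes to the stiffening and that removing it gives partial protection. I will keep the protocol as planned and report the moduli along and across the fibres separately.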